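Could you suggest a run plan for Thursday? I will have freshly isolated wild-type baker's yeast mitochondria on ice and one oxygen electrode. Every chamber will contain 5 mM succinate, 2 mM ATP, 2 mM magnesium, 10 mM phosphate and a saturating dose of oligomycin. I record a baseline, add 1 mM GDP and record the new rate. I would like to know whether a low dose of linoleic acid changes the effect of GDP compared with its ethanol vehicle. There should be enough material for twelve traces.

Most people would interleave vehicle and linoleic acid in balanced order and compare the average responses, and that is the right plan here.

Extra preliminary runs are needed when GDP stimulates phosphorylating respiration. In that setting, nucleoside diphosphate kinase makes ADP from ATP and GDP, and fresh yeast mitochondria can respond far more strongly in the first trace than in any later one. Balancing the order cannot cancel such a one-time drop. However, all your chambers contain oligomycin. With ATP synthase blocked, that ADP cannot drive phosphorylation, so you have no reason to set the first trace aside or wait for a stimulation plateau.

1. Calibrate the electrode at the assay temperature, and keep the mitochondrial stock on ice.
2. Divide the twelve traces into six pairs, each with one vehicle and one linoleic acid run. Randomly choose three pairs to begin with vehicle, and reverse the order in the others. This spreads ordinary aging across both groups.
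3. Match the protein and ethanol concentrations throughout. Add ATP before succinate, wait for a steady baseline, and then add GDP.
4. Rinse the chamber with ethanol and then thoroughly with water between runs, since fatty acids cling to surfaces.
5. Subtract each trace's baseline from its rate after GDP. Report the baselines too, because linoleic acid may raise respiration by itself.
6. Take the treated response minus the vehicle response within each pair, and average all six differences, including the first.
7. Repeat with independent isolations, and base your uncertainty on the variation among them.

With phosphorylation blocked, GDP may lower respiration by roughly 10–15%, so record long enough to resolve a small change in slope. Clean the chamber carefully afterward, since residual oligomycin could spoil the next user's measurements.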